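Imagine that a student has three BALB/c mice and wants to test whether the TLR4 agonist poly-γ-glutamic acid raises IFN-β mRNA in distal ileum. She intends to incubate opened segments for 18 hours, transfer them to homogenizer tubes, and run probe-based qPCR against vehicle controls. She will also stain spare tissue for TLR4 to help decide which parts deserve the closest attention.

Question 1. Why could her plan give a false negative, and would the staining prevent it?

Villi can separate from an explant and end up in the medium. Under her conditions, IFN-β mRNA increases in these villi, but not clearly in the remaining wall or Peyer's patches. The responding cells presumably leave with the villi. Her homogenizer tubes would contain just the fraction that looks inactive. Staining would not rescue the experiment, because patches have abundant TLR4-positive cells and still show no clear response to this agonist at 18 hours.

Question 2. How should she set up and harvest the cultures?

She should cut 1-cm lengths, divide them into those with and without patches, and form treated and vehicle pairs of one kind from each animal. Both kinds yield responsive villi, but the response is larger in villi from lengths with a patch.

At harvest, she should retain the medium and add to it gentle cold PBS rinses of the tissue and well. Five minutes at 500 × g and 4 °C may pellet the villi. She should inspect recovery under a microscope, lyse the pellet immediately, and homogenize the segment in a different tube. She should then compare pellet RNA yield and integrity between groups, to look for treatment effects on shedding or survival.

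Question 3. What should she calculate, and can she omit either fraction?

For each sample, ΔCq = Cq(IFN-β) − Cq(reference). Fold change is 2^−(treated ΔCq − vehicle ΔCq), worked out separately for each fraction and kind of segment. She needs both fractions to locate the response. Villi do not always dominate: early in murine norovirus infection, both villi and patches respond, and patches respond more. If her villi show induction and her segments do not, she should conclude that the explants responded.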